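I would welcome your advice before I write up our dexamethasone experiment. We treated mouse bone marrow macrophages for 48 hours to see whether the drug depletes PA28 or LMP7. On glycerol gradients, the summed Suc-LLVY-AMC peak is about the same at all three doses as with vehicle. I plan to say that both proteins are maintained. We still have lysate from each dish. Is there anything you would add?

Please hold that conclusion until you have blotted for both proteins. Your traces could look just like this after losing either one. Macrophages can retain almost all their peak activity without PA28α/β, and β5 fills in for absent LMP7. Published accounts of LMP7 loss range from reduced through unchanged to increased cleavage, with no established explanation.

First, probe equal amounts of unfractionated lysate from every dish for PA28β and LMP7, and compare each dose with vehicle. A reproducibly weaker band indicates depletion despite the steady peak. Bear in mind that PA28β may not reveal loss of PA28α alone or a failure to dock.

Next, put wild-type macrophages and knockouts for each protein through your exact gradient protocol, with replicates. Findings elsewhere are mixed and support for the PA28 pattern is narrow, so you need to see whether your own peak moves, and which way. Divide each peak sum by the wild-type value, and draw cutoffs from the differences and variability. Two days of drug may act differently from a knockout, so rest the written claim on the blots.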